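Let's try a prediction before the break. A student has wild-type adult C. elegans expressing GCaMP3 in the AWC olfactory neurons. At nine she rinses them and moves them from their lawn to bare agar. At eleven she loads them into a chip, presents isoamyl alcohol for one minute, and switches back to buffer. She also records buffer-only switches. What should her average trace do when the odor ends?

Most of you would draw a calcium rise after removal, and you would be right. That prediction can fail for wild-type adults taken straight from food, whose average may be essentially flat. Labs disagree on that effect, so compare fed and starved animals before assuming it in your own work. Her worms, however, have spent two hours without food. Go ahead and draw a rise followed by a decline toward baseline. She should calculate (F − F₀)/F₀ from a fixed baseline window and compare it with her buffer switches as usual.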